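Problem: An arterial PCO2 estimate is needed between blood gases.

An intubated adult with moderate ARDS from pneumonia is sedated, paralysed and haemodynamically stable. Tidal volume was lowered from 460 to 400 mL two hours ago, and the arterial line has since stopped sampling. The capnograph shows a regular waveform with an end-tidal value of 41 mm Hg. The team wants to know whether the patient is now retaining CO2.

An end-tidal value comes from the last gas to reach the sensor during a short expiration. In ARDS, that gas overrepresents well-ventilated, poorly perfused lung, while slow CO2-rich units have yet to empty. It averages about 11 mm Hg below arterial PCO2, so 41 is not reassuring. Adding a constant can miss high values, because the gap grows with hypercapnia.

The gap does not behave as fixed dead-space dilution. A long hold followed by a long expiration removes it on average, probably because gas mixes and approaches venous PCO2, collapsed units reopen and slow units empty. The hold is essential, as longer expiration alone seems to close only part of the gap.

1. Confirm stable circulation, no breathing efforts and tolerance of a pause. Note the ordinary end-tidal value.
2. Just before measuring, set 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2, giving a 4-second expiration. Keep inspired oxygen the same.
3. Hold at end-inspiration for 10 seconds.
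4. Release, and read PCO2 at the end of the first exhalation.
5. Check for a capnogram plateau and a passive flow trace. Efforts can lower the reading.
6. Restore the original settings. Do not average immediate repeats, because one hold may influence the next.

Take this reading as the estimate, without adding the usual gap. Expect it to be 1–2 mm Hg above arterial on average, with individual errors spanning about 6.5 either side of that bias. A value above 48 suggests hypercapnia, but this cutoff misses roughly a quarter of cases.

The evidence is thin, and in ARDS it is limited to COVID-19, so compare with arterial blood drawn just before a hold when you can. The method is unvalidated in severe ARDS, hypocapnia, unstable circulation and brain injury. If tight control matters, take an arterial sample now.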